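When does a missing signal mean a missing activity? The helicase CMG is tested for passing a protein obstacle by whether it unwinds DNA. Attaching the obstacle first can reduce unwinding, probably by hindering the enzyme's loading, so a helicase that can pass appears blocked.

Similarly, T cells can recognise normal cells and release their granules while making almost none of the cytokine TNFα, probably because cytokine production needs stronger stimulation. Judged on TNFα, their receptors look safe. Both tests demand something beyond the ability being examined.

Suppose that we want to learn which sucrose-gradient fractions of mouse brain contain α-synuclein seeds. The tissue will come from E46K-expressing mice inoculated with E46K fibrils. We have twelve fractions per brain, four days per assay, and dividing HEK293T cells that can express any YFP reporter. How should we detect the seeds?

A cell reporter also makes a further demand, since a seed must generate visible aggregates in a multiplying population. That step corresponds to loading or cytokine production, and where it fails, active fractions will look empty.

The obvious sequence-matched E46K reporter can miss these seeds entirely, possibly because they grow too slowly to offset division. Use full-length α-synuclein–YFP carrying both E46K and the aggregation-accelerating A53T. First confirm that it responds to unfractionated brain known to contain aggregates. Then measure aggregate fluorescence per cell for each fraction, against the equivalent fraction from control-inoculated brain.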